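An ingredient can matter enormously and still seem inert if the control already gets enough. Wheat missing the zinc storage transporter MTP1 sets no grain with or without extra zinc, because plain compost supplies a sterilising dose. A fertile baseline requires growing it with very little zinc.

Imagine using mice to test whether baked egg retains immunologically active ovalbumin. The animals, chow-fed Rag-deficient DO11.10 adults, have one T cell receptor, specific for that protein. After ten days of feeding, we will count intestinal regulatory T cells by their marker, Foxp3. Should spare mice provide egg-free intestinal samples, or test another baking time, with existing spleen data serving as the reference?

The assay assumes that only the test material can trigger a response. If everyday surroundings do too, the starting level is already raised. The gut's contents are this experiment's compost, probably supplying antigens that the receptor mistakes for ovalbumin. A true effect could look modest, while a spleen reference would conceal the reason and credit all the background to egg.

Choose the intestinal controls. Mice of this strain that have never had ovalbumin can show higher Foxp3+ percentages among gut CD4+ cells than normal mice, despite essentially none in thymus and few in spleen. The customary signs of thymic origin (Helios, Neuropilin-1 and DNA demethylation) can all be present regardless. This isn't seen consistently across laboratories, so check locally. Measure each tissue on chow and purified diet, which lowers the background only partly, then test egg against the identical egg-free diet.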